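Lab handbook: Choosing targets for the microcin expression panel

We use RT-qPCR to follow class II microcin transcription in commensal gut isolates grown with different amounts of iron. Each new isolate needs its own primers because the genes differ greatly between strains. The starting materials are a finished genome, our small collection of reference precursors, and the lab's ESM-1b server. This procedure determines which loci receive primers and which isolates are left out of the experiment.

A gene missed during the search never gets measured, so complete these steps before ordering primers.

1. Collect every ORF of 30–150 residues across the six reading frames. Standard annotation sometimes omits microcin genes.
2. Obtain residue-averaged ESM-1b vectors for the ORFs and the full-length references, and save them without rescaling. Vector length may carry useful information, although this has not been established.
3. **Order ORFs by increasing Manhattan distance, d = Σ|qᵢ − xᵢ|, where q is the reference and x is the ORF.** This step has the greatest effect on the panel. Among tens of thousands of ORFs, the familiar cosine score can miss a true microcin for every reference, wrongly excluding the isolate. Euclidean distance is acceptable on raw vectors only, since unit normalization makes it rank exactly as cosine does.
4. Test the pipeline on whole genomes with known microcins. Disregard self-matches and require the references to find each other within five places. Trimmed backgrounds can mask the problem. The metric's advantage is thinly documented and inconsistent across laboratories, so never skip this test, and permit other metrics or standardization only when they match or beat it here.
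5. Chart the 50 lowest distances per reference. Give priority to ORFs that come first or second for several references and precede a clear gap, because these have the strongest support.
6. Screen each one, since false hits waste primers. Look for a 15–18-residue double-glycine-type leader, hydrophobic positions −4, −7 and −12 relative to cleavage, and roughly 12–26% glycine. Neighboring genes for a peptidase-containing ABC exporter and a membrane fusion protein add confidence.
7. Design primers for the loci that pass, labeling them as putative microcins.
8. Drop an isolate as "not detected" only after step 4 succeeds and a separate exporter search is also negative. An unexplained exporter suggests a missing target. Reassess any isolate previously dropped on cosine results.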